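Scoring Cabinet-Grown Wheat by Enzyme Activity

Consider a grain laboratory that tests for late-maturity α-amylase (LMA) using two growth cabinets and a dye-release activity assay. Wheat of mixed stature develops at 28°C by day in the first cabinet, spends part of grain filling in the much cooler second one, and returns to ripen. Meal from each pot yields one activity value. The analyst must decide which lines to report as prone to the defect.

These values arise from a plant's genotype acting together with its whole temperature history. Continuous warmth suppresses LMA in gibberellin-insensitive semi-dwarfs, whereas warmth interrupted by a cool shock can intensify it and change which lines rank highest.

Halberd, Maringa and Chinese Spring, the customary tall standards, earned their reputation without shocks. Their resistance comes from altered LMA-1 alleles on chromosome 7B and can give way under this treatment. A threshold derived from them then rises, and susceptible wheat passes. The choice of negatives therefore matters most, whichever assay is used.

1. Select two or more cultivars known to remain low after shock, such as Hartog and Janz. Rely on phenotype records or a pilot, because markers and transcript levels cannot identify them.
2. Replicate every control with and without the shock, including tall and semi-dwarf susceptibles. Handle shocked controls exactly like entries. Maxima of 25–30°C are usable. Transfer plants about 28 days after anthesis in summer-like conditions, or 30 in winter-like ones, and record the temperature drop.
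3. Read the assay baseline from unshocked tall 7B standards and the severity of induction from shocked ones. Exclude both from the threshold.
4. Repeat the run unless the negatives remain near their unshocked values and shocked susceptibles clearly exceed them.
5. Set each run's threshold at the mean plus three standard deviations of the verified, shocked negatives' log readings. This ELISA convention needs validating for your assay. Retest tall lines that narrowly fail, since semi-dwarf negatives can be strict.
6. Before rejecting lines that fail only after warm growth and a shock, regrow them unshocked at 22–23°C by day and 15°C by night, which may better reflect field behavior.

The evidence is limited and varies among laboratories. Compare warm and mild starting temperatures in your own cabinets to see whether the effect occurs there.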